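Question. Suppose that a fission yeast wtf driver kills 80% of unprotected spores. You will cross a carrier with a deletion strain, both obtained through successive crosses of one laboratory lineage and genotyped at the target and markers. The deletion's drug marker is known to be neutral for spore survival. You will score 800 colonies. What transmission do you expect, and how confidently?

Model answer. A harmful marker could imitate drive, but this one is stated to be neutral.

The real uncertainty is that lineage is standing in for knowledge of the remaining genome. Maintained stocks accumulate traits of their own, which then distort the effect being measured. An inbred fly line can hatch so badly, for example, that a mutant's real damage to embryos goes unseen beside it.

Here the unmeasured trait would be protection from the poison. Transmission is T = 1/[2 − k(1 − p)], where k is the fraction of unprotected spores killed and p is the fraction of driver-free spores inheriting a fully effective suppressor. With none, I expect about 83%. An unlinked suppressor in one parent gives about 63%, and one in both parents gives 50%, making the driver seem weak or inactive.

I would therefore predict 83% only conditionally. Gene conversion during ordinary crosses can turn a paralog into a suppressor, at an unknown frequency, so related strains may differ in their wtf genes. Before mating, I would sequence the closest paralogs, especially antidote-only ones, in both actual parents, and inspect their last exons and repeat counts for matches to the driver. Because similarity only nominates a suppressor, I would delete any candidate in both parents and compare crosses with and without it.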